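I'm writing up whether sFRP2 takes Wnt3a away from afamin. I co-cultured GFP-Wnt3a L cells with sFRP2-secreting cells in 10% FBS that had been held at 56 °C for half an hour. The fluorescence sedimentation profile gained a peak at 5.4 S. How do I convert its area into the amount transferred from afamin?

That area cannot tell you the source. Heating serum to 56 °C impairs afamin complex formation, so most Wnt3a would otherwise have been in large, apparently active assemblies, which sFRP2 can also dissociate. They hold about half the signal even with undamaged afamin.

Repeat with and without sFRP2, using one serum lot unheated, heated, and heated plus purified afamin. Compare the area gained at 5.4 S with losses at 7 S and from 9.6 S upward. Report net redistribution, because demonstrating direct transfer requires starting from isolated complex.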